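Staining for stress granules is meant to show whether a treatment changes a cell's ability to build these clumps of RNA and protein. I read today that splicing inhibitors suppress them, probably by depleting cytoplasmic messenger RNA. Yet unstressed cells have almost none to lose, so the suppression appears only when a stressor is added.

My takeaway is that I can't see a lost capacity until something calls on it.

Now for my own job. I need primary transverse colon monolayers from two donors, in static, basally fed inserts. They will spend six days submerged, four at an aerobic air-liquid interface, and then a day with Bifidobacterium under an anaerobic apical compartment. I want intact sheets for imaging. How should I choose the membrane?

I would naturally judge candidates on day ten, but those cultures are my unstressed cells: nothing has yet asked much of them. The anaerobic coculture is my stressor. Choosing early would make the support seem less important than it is, and could cost me the final samples.

The analogy only tells me when to look. The particular fact to remember is that Matrigel-coated 0.4 µm polyester does well in air, yet can lose most of its cells under anaerobic coculture. Bare 8 µm polyester with Matrigel never reaches confluence.

So I'll use 8 µm polyester carrying an anchored collagen I film, although why it helps is unproven. After plasma, aminosilane and glutaraldehyde treatment, I'll gel 200 µL of neutralised 1 mg/mL collagen per 12 mm mould, dry it at 40 °C for five hours or more, rinse, and add 1% Matrigel. I'll pilot both donors through the bacterial day beside standard inserts, imaging each entire membrane.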